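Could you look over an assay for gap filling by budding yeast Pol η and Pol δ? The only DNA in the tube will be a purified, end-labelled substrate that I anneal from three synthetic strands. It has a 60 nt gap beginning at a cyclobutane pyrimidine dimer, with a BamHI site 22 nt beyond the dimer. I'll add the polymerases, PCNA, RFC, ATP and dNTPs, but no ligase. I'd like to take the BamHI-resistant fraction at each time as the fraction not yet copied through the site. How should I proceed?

Go ahead and read resistance as you propose. It becomes misleading when a reconstituted yeast fork makes both daughters without ligase, because some lagging-strand daughters then survive a cut just past the lesion and are counted with the gapped ones. Your only DNA is an annealed gapped substrate. There is no fork and no lagging-strand daughter, so that contaminant cannot arise, whatever lets it survive elsewhere.

1. Stop samples at each time and clean up the DNA, so that synthesis cannot continue during digestion.
2. Digest each with BamHI under identical conditions.
3. Include the starting substrate, which should resist cutting, and a fully duplex version, which should be cut to completion.
4. Separate the products on a native gel and divide the uncut signal by the sum of the uncut and cut signals.

That ratio is the fraction in which the site has not yet become cuttable duplex. You need neither extra enzymes nor a second gel dimension, so use BamHI alone and plot the ratio against time.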